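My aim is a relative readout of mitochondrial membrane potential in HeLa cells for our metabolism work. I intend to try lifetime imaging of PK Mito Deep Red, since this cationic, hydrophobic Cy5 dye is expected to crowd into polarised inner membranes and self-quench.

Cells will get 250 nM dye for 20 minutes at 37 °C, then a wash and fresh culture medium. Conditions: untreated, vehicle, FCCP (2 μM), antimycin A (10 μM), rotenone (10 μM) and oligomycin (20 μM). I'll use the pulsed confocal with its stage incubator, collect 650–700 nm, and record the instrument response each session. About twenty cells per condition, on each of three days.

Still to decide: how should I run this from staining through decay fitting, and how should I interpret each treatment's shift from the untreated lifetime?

The lifetime responds to how crowded the dye is in the inner membrane: greater polarisation concentrates it, increasing self-quenching and shortening the decay. Your treatments also shift matrix pH, but the Cy5 chromophore has no group that titrates between pH 7 and 8, so a direct pH effect should be negligible beside the quenching.

Loading matters more, since too little dye would leave nothing to unquench. Your 250 nM stain should suffice, and FCCP checks this: without potential-dependent quenching, the lifetime would barely move even if the mitochondria dimmed.

Stain dishes at matched cell density, wash, and add drugs afterwards so that initial loading is equal. Keep the interval from washing to imaging fixed. At 37 °C, record a baseline and follow treatment for roughly 10–30 minutes, alongside time-matched vehicle. Excite near 640 nm at low, constant power, keeping count rates below your detector's pile-up limit. Mask the mitochondria, pool roughly 10,000 or more photons per cell, and fit by reconvolution with that session's instrument response. Use two exponentials if the residuals require it, and report the same mean lifetime measure throughout.

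Expect vehicle to match untreated cells and FCCP to give the clearest lengthening, marking depolarisation. Antimycin A and rotenone should also lengthen the lifetime, possibly less because reversed ATP synthase can sustain some potential. Oligomycin should shorten it modestly, reflecting hyperpolarisation as proton re-entry is blocked. Report these shifts as relative changes in potential, without converting to millivolts.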